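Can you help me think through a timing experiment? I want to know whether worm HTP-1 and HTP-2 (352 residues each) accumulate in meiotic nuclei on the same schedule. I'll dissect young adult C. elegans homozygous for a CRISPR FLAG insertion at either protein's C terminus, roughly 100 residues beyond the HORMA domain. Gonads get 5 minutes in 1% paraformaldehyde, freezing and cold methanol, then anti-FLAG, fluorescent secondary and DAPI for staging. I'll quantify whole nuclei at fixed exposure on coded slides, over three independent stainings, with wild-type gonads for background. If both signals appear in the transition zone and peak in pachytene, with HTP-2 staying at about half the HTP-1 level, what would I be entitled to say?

Using the same epitope at each endogenous locus makes the signals reasonably comparable. Could FLAG impair the proteins? To mislead you, it would have to alter their import or stability, which is unlikely for a short tag roughly 100 residues from the HORMA domain. Serious HTP-1 impairment would also show in your DAPI images as a shortened transition zone and univalents at diakinesis.

You could say that HTP-1 and HTP-2 accumulate on the same schedule at the resolution of meiotic staging, becoming detectable in the transition zone and peaking in pachytene. After background subtraction, tagged HTP-2 is present at roughly half the nuclear level of tagged HTP-1, as measured by immunofluorescence.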